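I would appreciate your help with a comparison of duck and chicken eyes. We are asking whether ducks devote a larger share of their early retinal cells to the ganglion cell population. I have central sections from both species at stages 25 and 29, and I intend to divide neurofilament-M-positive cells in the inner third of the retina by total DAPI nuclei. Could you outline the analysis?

That ratio could present a difference in overall neuron production as a difference in ganglion cell allocation. In chicken, every neuronal lineage in the retina expresses neurofilament-M and RA4 for a time. Your inner third also receives migrating amacrine and horizontal precursors, which shape will not distinguish.

1. Label sections from matching central positions for Islet1, Prox1, choline acetyltransferase (ChAT) and DAPI.
2. Define the numerator as Islet1-positive, Prox1-negative cells throughout the retinal depth, and divide by all nuclei in the same thin confocal plane.
3. Remove ChAT-positive cells from that numerator. Stage 29 falls on chicken day 6, when cholinergic amacrine cells emerge with Islet1 and without Prox1. Their share is unknown and may be small.
4. Validate the panel in duck before comparing species, since the evidence comes from chicken and equal body stages need not mean equally mature retinas. Look for absence of AP2α in counted cells and broad agreement with Brn3a.

If duck Islet1 already overlaps AP2α appreciably, validate Brn3a and use it for both birds.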